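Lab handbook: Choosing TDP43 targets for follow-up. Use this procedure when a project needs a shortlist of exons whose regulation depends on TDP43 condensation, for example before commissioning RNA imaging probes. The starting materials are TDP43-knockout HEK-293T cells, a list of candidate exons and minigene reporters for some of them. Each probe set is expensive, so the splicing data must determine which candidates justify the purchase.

The usual approach shortlists whatever fails with an all-aromatic mutant, but that failure need not reflect lost condensation. In these cells, replacing all the helix-flanking aromatics severely impairs CFTR exon 9 reporter skipping, at least partly because two tryptophans contribute separately from droplet formation.

1. Change only the disordered region's phenylalanines to serine, keeping the tryptophans, tyrosine and helix. This blocks visible condensation while largely preserving splicing of the reporter and established endogenous targets.

2. Make stable wild-type and mutant lines matched at 2–4 µM nuclear TDP43, so that dose cannot explain a difference. Include unrescued knockout cells to define the baseline.

3. Measure each endogenous candidate by RT-PCR alongside any minigene. Reporters can overstate a defect, as all-aromatic mutants retain substantial endogenous activity.

4. Drop exons rescued by both proteins, because they do not need bulk condensation. Expect ATG4B and GPSM2 to fall here.

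5. For exons rescued only by wild type, seek another noncondensing mutant, because the first could have a separate defect on that target. Order probes only for exons that fail with both mutants.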